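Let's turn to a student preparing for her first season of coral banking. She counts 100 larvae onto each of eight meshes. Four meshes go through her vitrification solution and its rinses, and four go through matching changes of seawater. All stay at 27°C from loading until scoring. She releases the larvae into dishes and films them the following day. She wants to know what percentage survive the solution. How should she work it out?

She should divide the swimmers by the number she loaded. Let's see why that is sound.

Any such ratio assumes that one swimmer at the end stands for one larva at the start. There is reason to doubt this when coral larvae have been vitrified and warmed. The evidence is still slim, but they can apparently crack, and the pieces can swim about looking like miniature larvae. In that setting, you would compare their volumes with those of untreated larvae before equating swimmers with survivors.

Now look at her temperature. These animals spent the whole experiment at 27°C. They met a vitrification solution, but they were never cooled into a glass or warmed out of one. The step that could crack them never happened. She has an ordinary toxicity test, and she has no need to add hundreds of size measurements.

So, first, she takes the recorded starting number for each mesh, which is 100. Second, she uses the films made 24 hours after exposure, because an injured larva may move for a few hours and then die. Third, she counts the larvae that have a normal shape and swim forward. Those lying still or turning on the spot don't qualify, whatever their cilia are doing. Fourth, she divides that count by the starting number and multiplies by 100 to get percent survival for each mesh.

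Finally, she compares the four exposed meshes with the four seawater meshes, reporting both means and the uncertainty in their difference. The mesh is her replicate, since the larvae on it were handled together. The seawater group tells her what handling and time cost, and any further loss estimates the harm done by the solution and rinses. She can report the result as 24-hour survival after exposure.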